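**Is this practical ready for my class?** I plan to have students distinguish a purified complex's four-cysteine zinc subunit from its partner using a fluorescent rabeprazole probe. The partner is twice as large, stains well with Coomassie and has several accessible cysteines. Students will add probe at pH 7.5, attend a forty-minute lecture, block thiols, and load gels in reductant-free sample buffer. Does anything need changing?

**Best answer.** The familiar hazard is erasing the label with reducing sample buffer, which you have already avoided.

Look at the gap between attaching the label and fixing its position. Anything that can travel during such a gap shows where it arrived, and that is easily taken for where it began. In neurons, tagging new proteins with puromycin in the cell bodies alone can produce signal in distant axons, perhaps through rapid transport. Someone labelling the whole neuron would credit that signal to local synthesis.

Your starting point is the zinc site, and the route out is disulfide exchange. During the lecture, free cysteines will remove probe or carry it onto the partner. Students are likely to see a feeble target band and may decide that both proteins have zinc sites. The late block only preserves that muddle.

Have them add N-ethylmaleimide before the probe and leave it in. It alkylates free thiols, while zinc-bound cysteines are largely protected and still take up probe. After the lecture, each pair should mix 10 µL of 0.2 mg/mL complex with 10 µL of fresh 40 mM N-ethylmaleimide and wait ten minutes at room temperature. They then add 10 µL of 3 µM probe, time 2.5 minutes, and immediately add the sample buffer.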